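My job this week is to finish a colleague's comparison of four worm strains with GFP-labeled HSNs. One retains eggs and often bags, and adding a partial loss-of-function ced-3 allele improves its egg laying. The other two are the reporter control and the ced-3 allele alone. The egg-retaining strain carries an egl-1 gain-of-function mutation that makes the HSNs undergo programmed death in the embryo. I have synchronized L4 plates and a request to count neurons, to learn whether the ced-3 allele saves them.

Is a count enough? It can fall short in young APOE4 adults, where an HSN may be present but working poorly, and where the proximal axon picks up kinks and hooks with age. For that problem I would sterilize the worms, score axon path and check the scores against bagging.

My strain, however, loses its HSNs in the embryo, before they have grown axons. The question is whether a cell escaped that death, and its presence answers this directly. There is no gradual adult injury that the count needs to capture. I will do the job as requested.

First, I will have someone code the four sets of plates, and I will pick late L4 animals by vulval shape so that stages match. They contain no embryos, so there is no reason to add FUdR.

Second, I will confirm on a separate, known control plate that the reporter shows both HSNs at this stage, and then fix the imaging settings.

Third, I will focus through both sides of each coded animal and record zero, one or two HSNs. Where I see no fluorescence, I will look for the cell with differential interference contrast, as in any careful survival count.

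Fourth, I will decode the plates and calculate, for each strain, animals with at least one HSN divided by animals examined. I will also show the full distribution of counts. Using the animal as the unit avoids treating its two neurons as independent.

Fifth, I will compare the egl-1 strain with the double mutant by chi-squared test, or Fisher's exact test if expected counts are small, and check that ced-3 alone resembles the control.

If the double mutant keeps more HSNs, I will report suppression of their programmed death and present the egg-laying data alongside it.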